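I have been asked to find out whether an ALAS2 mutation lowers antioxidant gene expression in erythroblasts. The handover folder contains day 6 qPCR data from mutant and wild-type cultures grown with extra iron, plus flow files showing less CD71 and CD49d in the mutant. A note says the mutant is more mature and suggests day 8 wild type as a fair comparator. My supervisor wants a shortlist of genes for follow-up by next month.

The shortlist depends on the comparator, and the comparator depends on which culture is really ahead. My first thought was that CD49d settles it, since it is not a classical iron-regulated protein. That was a mistake. Both markers can drop in heme-deficient, iron-loaded cells that are actually behind. If that applies here, day 8 wild type would widen the stage gap and fill my list with ordinary maturation genes.

The evidence for such reversals is slim, so I need my own slides. I will score coded May-Grünwald-Giemsa cytospins, relying on nuclei and cell size because low heme changes cytoplasmic color. I will also differentiate the mutant with 1 mM 5-aminolevulinic acid. More heme, more late forms and fewer rings on Prussian blue would support a heme-dependent lag.

If the mutant lags, I need younger wild type, perhaps day 4.5, verified as no more mature by morphology. Sorting on these markers would bring the bias back. I will shortlist genes that remain low against that early control, since delay alone is unlikely to explain them. Protein follow-up will need its own early comparison.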